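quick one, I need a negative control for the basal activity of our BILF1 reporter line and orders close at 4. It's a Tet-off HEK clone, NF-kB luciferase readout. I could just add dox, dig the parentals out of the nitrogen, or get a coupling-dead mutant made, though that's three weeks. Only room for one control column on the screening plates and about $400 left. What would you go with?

Thaw the parentals, and use them for the column if they carry the same reporter. Tet-off systems leak, and a trace of a highly active receptor can keep signaling after its band has gone. That may matter less for BILF1 with NF-kB, so compare parentals with dox-treated cells once, each relative to its own TNF-alpha response.

If they match, switch to dox, which gives you the same clone and reporter integration. It's also the fallback if the parentals lack the reporter, but then call it low expression, since a strong hit could read below it. Order doxycycline hyclate today if you have none.

- Start at 100 ng/ml, given 48 to 72 hours before reading and refreshed every 48 hours. Pretreat a separate flask and keep dox in those wells at plating, because existing receptor and luciferase need time to clear.
- Before screening, run one plate with 0 to 1,000 ng/ml and use the lowest dose that gives maximal suppression of luciferase. Blot or qPCR confirms repression, but can't show that signaling is off. Check that a TNF-alpha response, at about 10 ng/ml, survives dox.
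- Match cell number and DMSO to the compound wells, and keep the control column off the plate edge if you can.

The mutant is better for showing later that the signal needs G protein coupling, and it needn't hold up the screen.

Spend any spare money on tetracycline-free serum, since traces can suppress BILF1 and shrink your window. Retest hits in reporter-bearing parentals or dox-treated cells stimulated with TNF-alpha to weed out toxic compounds and general NF-kB or luciferase inhibitors.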